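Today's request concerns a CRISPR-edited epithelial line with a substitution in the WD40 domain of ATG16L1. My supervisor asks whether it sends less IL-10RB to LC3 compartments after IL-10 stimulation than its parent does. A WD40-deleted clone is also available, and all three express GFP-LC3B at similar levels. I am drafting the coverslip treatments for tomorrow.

IL-10RB probably meets LC3 only fleetingly, so with cytokine alone even the parent would look nearly negative. I will give all three lines bafilomycin A1 first, starting at 75 nM for two hours, and keep it in during 30 minutes of 50 ng/ml IL-10. Although the drug blocks some WD40-dependent LC3 lipidation, it brings this particular WD40-dependent overlap into view. The timing is not well established, so I will confirm that the parent clearly exceeds the deleted clone before judging the substitution.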